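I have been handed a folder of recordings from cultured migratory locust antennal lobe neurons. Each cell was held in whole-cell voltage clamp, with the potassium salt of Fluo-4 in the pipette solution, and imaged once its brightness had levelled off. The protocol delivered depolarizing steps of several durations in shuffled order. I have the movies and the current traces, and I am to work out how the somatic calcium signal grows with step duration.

The indicator went in as a salt through the pipette, and that settles my first question about any locust imaging. Had the dishes been bulk-loaded with an AM ester, I would be wary, because these neurons in culture rapidly compartmentalize and export several such dyes, making responses look too small. In that case I would want Cal-520 AM and an ionophore test before trusting the amplitudes.

Here the working form of the dye was delivered straight to the cytosol, and the pipette kept supplying it throughout. Direct filling is already the fallback when bulk loading fails. I have no reason to change indicators or ask for new recordings.

I will therefore do the ordinary analysis. I will outline each soma, leaving out the pipette, and subtract a cell-free background from every frame. Taking F₀ from the frames just before each step, I will calculate ΔF/F = (F − F₀)/F₀. After the usual screening for leak and access resistance, I will plot peak ΔF/F against duration for each neuron and then summarize across cells.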